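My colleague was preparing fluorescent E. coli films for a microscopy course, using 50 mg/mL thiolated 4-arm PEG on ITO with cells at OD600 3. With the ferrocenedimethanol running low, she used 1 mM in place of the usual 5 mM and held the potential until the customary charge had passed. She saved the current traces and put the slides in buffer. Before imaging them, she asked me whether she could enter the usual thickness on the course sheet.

Entering the usual thickness would probably overstate these films badly. With live E. coli, little gel grows below about 2 mM mediator, although charge keeps accumulating. The cells seem to return oxidized mediator to its reduced state before it crosslinks the polymer. That explanation is inferred, and runs far beyond two minutes are untested, so she needs to measure what formed.

She should remake the films at 5 mM and +0.8 V for 60 s, expecting around 60 µm. Halving the cell density is unlikely to save the dilute recipe. Including about 0.1% contrastingly labeled PEG will let her measure rinsed films by confocal microscopy, and a constant loading delay will keep settling from distorting cell counts.

If she must economize, she should try 0.5–5 mM for 10–120 s with cells, plotting thickness and cell count against integrated current for each concentration. A flat thickness curve means that more mediator is needed. She should choose a concentration comfortably above those that stall, and only then use time to set thickness.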